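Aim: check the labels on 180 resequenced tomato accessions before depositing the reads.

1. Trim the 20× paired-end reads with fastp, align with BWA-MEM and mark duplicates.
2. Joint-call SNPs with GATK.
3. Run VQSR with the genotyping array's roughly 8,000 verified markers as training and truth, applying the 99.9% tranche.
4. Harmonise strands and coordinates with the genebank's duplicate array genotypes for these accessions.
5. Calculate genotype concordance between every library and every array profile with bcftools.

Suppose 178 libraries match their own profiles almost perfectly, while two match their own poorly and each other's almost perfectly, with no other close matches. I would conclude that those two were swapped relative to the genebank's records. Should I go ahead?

The step most open to question is VQSR, because roughly 8,000 markers make a small training set, and array sites tend to be easier to call than the rest of the genome. The model could be unstable or filter unusual variants badly, including those in wild introgressions. However, your comparison uses only the array sites, and the 99.9% tranche retains nearly all of those that were called. Nor is there a harmful circularity, since VQSR learns from site annotations and never sees which array genotype belongs to which accession. It cannot exchange two samples' identities.

Low diversity in cultivated tomato is another consideration, as closely related or duplicated accessions can look almost identical on an array. That would produce several close matches for a library. Here, each of the two matches its own profile poorly and exactly one other almost perfectly, so the markers clearly distinguish them.

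Strand or coordinate errors would affect the whole panel, which the 178 good matches argue against. Contamination would give intermediate concordance and excess heterozygosity in a largely selfing crop. Variation within a seed lot could explain a poor self-match, but hardly a clean reciprocal pair.

Concordance alone cannot tell you where the exchange happened. The duplicate array genotypes make a single array handling error less likely, although both could derive from one mislabelled source. Your wording already allows for this by claiming a swap only relative to the genebank's records.

None of these risks offers a credible alternative to the pattern you describe. I am very confident in the reciprocal swap reading, and I would go ahead as planned.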